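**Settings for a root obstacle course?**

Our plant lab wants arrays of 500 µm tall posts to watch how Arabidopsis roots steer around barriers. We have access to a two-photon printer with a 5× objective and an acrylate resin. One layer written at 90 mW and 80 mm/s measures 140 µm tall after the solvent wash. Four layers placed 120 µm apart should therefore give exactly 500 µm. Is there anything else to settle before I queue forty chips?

**Best answer**

Settle whether a stack at that spacing survives the wash. Your sum, 3 × 120 + 140, assumes that 20 µm of overlap makes a sound joint. With low-magnification optics, the step that works can be roughly five times smaller than one layer suggests. You could end up with stumps, bent posts or bare glass. The likely reason is that the ends of the long focal volume cure weakly, leaving joints that give way in solvent.

Spend your first session on test pieces.

1. Wash single layers written at a few other powers and speeds, and keep the exposures that survive.
2. At those exposures, print blocks as tall and wide as your posts. Use the same glass treatment and line spacing as on the chips.
3. For each power and speed, try layer steps from 10 to 120 µm in 10 µm increments. The low end matters, because the search should reach below a tenth of your estimate.
4. Run the full wash and take side views. Note which blocks remain and whether they are straight, then graph measured height over design height against step size.
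5. Choose the largest step that repeatedly leaves intact blocks with a ratio near one. Stunted or missing blocks call for a smaller step, while sound but overly tall ones suggest overcuring.
6. Hold that step and increase scan speed as far as the washed blocks allow. This is how you win back time on forty chips.
7. Image one complete chip before and after washing, then queue the rest.

Resist keeping 120 µm and turning up the laser or slowing the scan. Extra dose can make a post taller while leaving it unsound.

I would look hardest around 20–30 µm, but the factor of five has a narrow basis and may differ for your acrylate and lens. Your blocks will decide.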